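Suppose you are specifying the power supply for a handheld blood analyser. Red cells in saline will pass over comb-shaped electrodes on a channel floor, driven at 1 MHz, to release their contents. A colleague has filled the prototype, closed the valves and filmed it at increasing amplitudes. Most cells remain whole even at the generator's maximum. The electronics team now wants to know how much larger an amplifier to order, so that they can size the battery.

Those films cannot size the amplifier. With the valves closed, negative dielectrophoresis herds cells onto the centres of the fingers, where they shelter in a weak field. In the working analyser, liquid will sweep them over the intense fields at the edges. Your present generator may already be enough, and overspecifying is costly, since doubling the voltage roughly quadruples the power dissipated in the saline.

Open the valves and divide the intended flow rate by channel width times height to get the speed. Establish a steady stream of intact cells, switch on at maximum, and allow several passages through the channel. Look for an empty outlet while the inlet stays busy, with no build-up between them. Cells should come back when you switch off. Cool the chip, drop about a volt, and repeat until survivors appear. Keep runs brief, discarding any that approach 50 °C at the outlet.

Do this across the analyser's speed range, counting collected cells to confirm. Then specify the amplifier from the threshold at the fastest operating flow.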